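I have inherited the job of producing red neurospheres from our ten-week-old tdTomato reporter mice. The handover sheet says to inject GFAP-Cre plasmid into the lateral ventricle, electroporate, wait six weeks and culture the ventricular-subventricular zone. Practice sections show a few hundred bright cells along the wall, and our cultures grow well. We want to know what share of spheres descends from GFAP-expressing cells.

First I need to ask which cells take up this plasmid. From the adult ventricle, it mostly reaches the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter. I should expect plenty of spheres and approximately no red ones. Waiting six weeks will not fix that, and a few red neuroblasts would not show otherwise.

I will give tamoxifen to GFAP-CreERT2 reporter mice instead, accepting that deeper astrocytes also recombine. The evidence against electroporation comes from small groups and one protocol, so I will pilot about three mice per method, using tamoxifen as the positive control and sections from parallel animals to confirm plasmid delivery.

I must fix a sphere size threshold before looking. Electroporated cells can form red clusters that stall at 5-10 cells, so I will count those separately and passage any apparent positives. My labeled fraction will use only full-sized spheres. If none of N is red, the approximate 95% upper bound is 3/N, ignoring variation between mice, and I will drop that method.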